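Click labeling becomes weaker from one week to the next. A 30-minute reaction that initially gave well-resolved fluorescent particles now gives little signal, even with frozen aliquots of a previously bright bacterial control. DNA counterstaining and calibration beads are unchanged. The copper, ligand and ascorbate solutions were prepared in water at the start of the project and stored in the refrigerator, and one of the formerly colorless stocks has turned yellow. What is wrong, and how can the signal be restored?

The ascorbate has almost certainly oxidized. It degrades in water even in the refrigerator, turning yellow as it goes, and can then no longer keep copper in the Cu(I) state that catalyzes the reaction. The failing frozen control points to the reagents, while the unchanged beads and counterstain argue against instrument trouble or sample loss.

Discard that stock and make 100 mM sodium ascorbate, about 20 mg/mL in water, immediately before each experiment. Replace the powder too if it has noticeably darkened. Copper sulfate is normally pale blue and keeps for a very long time, while ligands such as THPTA are best stored as frozen aliquots.

A reliable starting mix is 100 µM copper sulfate, 500 µM THPTA, 2 to 5 µM dye, 5 mM aminoguanidine and 5 mM ascorbate in phosphate buffer or PBS near pH 7.4. Premix the copper, ligand and dye for about three minutes, add them to the sample with the aminoguanidine, and start the reaction with ascorbate. Invert once and leave for 30 minutes in the dark in a capped tube with little headspace, since oxygen consumes the reductant. Keep EDTA and Tris out of the reaction because they bind copper.

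To confirm the cause, run the bacterial control with all the old solutions, with only the ascorbate replaced, and with fresh copper, ligand and ascorbate. Recovery in the second tube settles it, whereas recovery only in the third implicates the ligand or copper. If all three stay dim, try a new dye aliquot and fresh buffer, then a newly labeled control. Extra copper or a longer incubation will not make up for spent ascorbate.

Fixed samples that labeled poorly can often be washed and clicked again, because the unreacted handles generally survive. For quantitative comparisons, though, repeat the affected weeks from reserve aliquots. Weighing out several dry 20 mg portions of ascorbate now means each future run needs only the addition of 1 mL of water.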